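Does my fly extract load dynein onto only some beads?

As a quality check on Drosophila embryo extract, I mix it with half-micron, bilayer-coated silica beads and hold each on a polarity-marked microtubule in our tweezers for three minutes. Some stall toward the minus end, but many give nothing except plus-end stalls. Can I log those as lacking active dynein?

Not yet. Three minutes in one position is a single test of the motors engaged there, and dynein elsewhere can stay hidden despite the bilayer. Raise the bead clear of the surface, shutter the laser briefly while watching it tumble, then recapture it and try the same microtubule again. Do this repeatedly, counting each active placement as one trial however many stalls it contains. Clear minus-end stalls in any placement show that dynein is aboard. Evidence for this comes from lipid-coated latex, so check how often your silica beads reverse.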